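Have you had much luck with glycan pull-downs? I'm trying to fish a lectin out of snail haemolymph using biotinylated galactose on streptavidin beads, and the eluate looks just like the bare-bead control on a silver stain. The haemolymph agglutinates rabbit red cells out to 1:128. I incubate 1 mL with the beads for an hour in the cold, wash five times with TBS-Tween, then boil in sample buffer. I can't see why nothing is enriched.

My best bet is that the lectin comes off during the washes. Binding to a single galactose is usually weak, often around millimolar, and a short linker makes it harder to reach. Agglutination of rabbit cells also doesn't prove galactose specificity, and many snail lectins need calcium, which your TBS lacks.

Your agglutination assay can separate these possibilities in an afternoon. Dilute the haemolymph about 1:32 and test inhibition with galactose, lactose, GalNAc and GlcNAc from 100 mM downwards, plus fetuin or mucin at 1 mg/mL and, separately, 10 mM EDTA. If another sugar wins, change bait. Also titre your bead supernatant: a drop relative to bare beads means capture worked, while no change suggests poor binding or too little capacity.

If galactose inhibits, switch to about 0.5 mL of galactose- or lactose-agarose, whose high ligand density lets the lectin bind multivalently. Load clarified haemolymph slowly, wash with TBS containing 5 mM calcium chloride, and elute with 0.2 M sugar, or EDTA if that inhibited. Boiling releases everything stuck to the beads, including abundant respiratory protein that could hide your band. Dialyse fractions back into calcium buffer before titring.

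Sugar-elute a plain agarose control too, since some galactose lectins bind the matrix itself. If no resin works, adsorb onto fixed rabbit red cells and elute with your best inhibitor.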